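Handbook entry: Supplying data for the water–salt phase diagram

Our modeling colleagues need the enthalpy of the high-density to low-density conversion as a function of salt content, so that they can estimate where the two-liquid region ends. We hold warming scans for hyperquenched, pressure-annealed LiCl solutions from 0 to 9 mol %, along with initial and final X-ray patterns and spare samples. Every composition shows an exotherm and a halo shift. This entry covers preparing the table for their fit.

Most people would first integrate every exotherm and send the areas. That can stretch the modeled two-liquid region too far, because salt-dominated glasses release heat and expand at similar temperatures merely by relaxing.

1. Inspect each first scan for a glass transition near 120 K at 30 K/min. This matters most, because it marks a distinct dense state.

2. Heat a spare sample just past the exotherm without crystallizing it, hold near 128 K for 30 minutes, cool, and rescan. Two different transitions support polyamorphism. One large transition near 140 K in both scans, matching a concentrated reference, indicates relaxation. A large rescan step alone fits either process.

3. Record diffraction about every 2 K to distinguish coexisting halos from drift. Require calorimetric agreement, since salt broadening can conceal coexistence.

4. Submit only polyamorphic samples for the fit, and list relaxation heats separately, because they describe a different process.

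5. Bracket the cutoff using your own series. Expect roughly 4–6 mol % for this route, but check it, because the evidence is limited and other groups' findings vary.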